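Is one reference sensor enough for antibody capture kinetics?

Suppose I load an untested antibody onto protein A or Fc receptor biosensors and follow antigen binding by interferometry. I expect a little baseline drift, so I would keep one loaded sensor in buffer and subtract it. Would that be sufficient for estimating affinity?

Buffer subtraction assumes antigen doesn't change how fast antibody detaches, yet some antibodies detach faster once bound. You then undercorrect, and can mistake a plateau for equilibrium.

Run equally loaded sensors in top-concentration antigen, unrelated protein and buffer, plus an unrelated antibody in antigen. Allow two hours on protein A or 5–10 minutes on Fc receptors (pH 6.0 for FcRn). If only your pair's raw signal falls faster than the reference, switch to covalent coupling and check that this ends the fall. If it passes, keep your single reference.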